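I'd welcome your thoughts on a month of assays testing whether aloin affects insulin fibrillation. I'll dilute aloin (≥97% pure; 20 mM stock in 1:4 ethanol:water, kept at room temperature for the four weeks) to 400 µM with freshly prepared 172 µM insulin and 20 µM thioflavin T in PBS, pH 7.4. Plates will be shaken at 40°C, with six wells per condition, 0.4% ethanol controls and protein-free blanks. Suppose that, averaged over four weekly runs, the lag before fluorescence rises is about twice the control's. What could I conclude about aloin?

Suppose we announce that aloin doubles the lag, and someone with a fresh solution finds nothing. Working backwards, our insulin was fresh, the ethanol was matched, and the blanks accounted for background fluorescence. None of those controls tells us what was in the stock bottle, and the 97% purity describes only the powder.

Aloin is an anthrone that epimerises and oxidises in solution, giving products such as hydroxyaloins, dimers and aloe-emodin. Our stock is 80% water and sits at room temperature with air for weeks, so substantial change is likely. We wouldn't need much, either. Converting a tenth would put roughly 40 µM of products beside 172 µM insulin, and inhibitors of nucleation can work well below one molecule per protein. Stock age could therefore account for the entire effect. The average would conceal this, since lags of one, one and a half, two and a half and three times control also average to two.

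We might also worry that coloured products dim thioflavin T. Constant dimming changes the height of a curve without changing its timing, so it is unlikely to double the lag if we measure from each curve's own rise. It would matter more with a fixed fluorescence threshold.

We could conclude that this stored aloin preparation delays the fluorescence rise, and probably fibrillation, but we couldn't attribute that to aloin itself. First we should plot each run's lag ratio against stock age, where an increasing delay would point to breakdown products. Then we should compare freshly dissolved and aged aloin on the same plate with the same insulin, checking both by HPLC. Because aloin also degrades at pH 7.4 and 40°C, we should sample the wells during the lag too. If only the aged stock works, the inhibitor is something formed during storage.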